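Sugar surfactants crowd the boundary between oil and water with bulky headgroups. Neutron scattering fits usually treat that boundary as one blurred step, and can overestimate its area while looking excellent, probably because the headgroups scatter as an extra layer. In general, signal left out of a model swells some quantity left in.

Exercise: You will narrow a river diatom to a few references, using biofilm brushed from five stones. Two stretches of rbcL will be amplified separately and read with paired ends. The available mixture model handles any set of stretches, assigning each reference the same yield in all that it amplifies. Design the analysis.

Solution: This model also omits something, namely unequal yields, so an excess must be booked elsewhere. Overamplified reads correspond to the headgroup signal, and the candidate list to the area. References predicted to amplify only in the favoured stretch could be added, blurring the identification.

Because joint reconstruction fits read numbers, more regions need not mean fewer candidates. For 16S, PCR bias and miscalls make one region the better choice for a large minority of species. For rbcL, check as follows. Reconstruct the community from each stretch and from both, under one set of parameters. Convert all the diatom's reference frequencies to proportions p, report exp(−Σ p ln p) for every run, and tentatively adopt the list with the smallest value.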